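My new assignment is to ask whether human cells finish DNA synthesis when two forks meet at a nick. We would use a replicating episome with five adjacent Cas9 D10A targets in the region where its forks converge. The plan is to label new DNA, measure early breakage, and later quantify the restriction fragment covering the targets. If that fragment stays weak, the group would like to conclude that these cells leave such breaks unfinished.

That conclusion could blame the cells for a property of the construct. In Xenopus egg extract, five tandem Cas9 H840A targets collapse converging forks efficiently with no detectable completion of synthesis, whereas one target gives less collapse and detectable, variable synthesis. This is not established for D10A or for cells, but if it carries over, my episome would hide repair that the cells can perform.

I therefore need a one-target episome too, and a nuclease-dead control for each construct. I will estimate the collapsed fraction, f, the same way for both. Then I will divide the late target fragment by a fragment Cas9 cannot nick and express that ratio relative to the dead control. For one round of replication with converging forks, no repair predicts 1 − f/2, adjusted for replication efficiency, because each collapse breaks one of two daughters.

Across independent experiments, I will compare the excess over that baseline per collapse and examine whole lanes for displaced products. If the array clearly exceeds baseline and keeps pace with the single target, I keep it. If it repairs less, I use one target.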